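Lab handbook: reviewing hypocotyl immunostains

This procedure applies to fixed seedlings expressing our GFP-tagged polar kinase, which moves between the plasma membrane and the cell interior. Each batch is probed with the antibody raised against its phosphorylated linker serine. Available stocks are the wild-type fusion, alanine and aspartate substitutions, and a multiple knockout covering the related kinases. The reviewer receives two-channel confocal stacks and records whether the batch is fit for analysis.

A quick verdict would mark dark wild-type membranes as failure and bright aspartate membranes as nonspecific binding. Both can occur in a good batch.

1. Blot the three variants alongside dephosphorylated wild type. Try aspartate as a positive only if it is detected while alanine and dephosphorylated lanes are weak, because many antibodies ignore mimics.
2. Include wild type with and without brefeldin A, initially 10 µM for 30 minutes. The phosphorylated fraction may be passing briefly through the interior, where trapping can reveal it if its trafficking is drug-sensitive.
3. Dose alanine and knockout seedlings equally, since the drug could raise unrelated signal.
4. Quantify intensity and GFP overlap for membrane and interior separately, because averaging hides small pools.
5. Inspect aspartate membranes. Their epitope resists phosphatases, so staining shows antibody access even where wild type is blank. It does not show phosphorylation.
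6. Derive limits from independent batches, as supporting evidence covers only one antibody. Once validated, pass batches with tag-matched aspartate staining and an internal gain in treated wild type. Fail those where these positives disappear or negatives resemble them.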